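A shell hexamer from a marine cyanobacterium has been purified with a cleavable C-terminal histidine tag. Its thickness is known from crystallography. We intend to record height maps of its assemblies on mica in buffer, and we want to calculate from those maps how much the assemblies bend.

For a gently sloping sheet, the height at position x is approximately h(x) = t + g(x), where t is the protein thickness and g is the gap beneath it. Because t is constant, bending shows up only if g can vary.

Suppose we cleave the tag, as is customary. The protein may no longer bind negatively charged mica. Magnesium and extra protein can restore binding, but direct adhesion favors g near zero everywhere. Then h is close to t, even for a sheet that prefers to curve.

A flexible cationic tether supplies attachment while letting g vary. It follows that we should keep the tag and linker, and deposit about 50–100 ng in MES at pH 6.5 without divalent cations. Mild acidity gives the histidines more positive charge.

An excess h − t of roughly a nanometer is consistent with tethering. Subtracting center height from rim height cancels t, so over a horizontal distance d, the slope is arctan[(rim height − center height) / d].

This mechanism is likely but rests on one protein family. We can check whether the bending survives a different linker.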